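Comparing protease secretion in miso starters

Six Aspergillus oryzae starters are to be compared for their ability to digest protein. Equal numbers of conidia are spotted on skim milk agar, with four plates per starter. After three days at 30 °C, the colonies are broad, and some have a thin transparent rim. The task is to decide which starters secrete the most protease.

Do not score yet. This mold can grow over its halo as it forms, and an earlier reading may catch too little enzyme. Mark the colony edges and hold all plates at 4 °C for seven days, protected from drying. Cold halts the colony while secreted protease keeps diffusing and digesting, so the halo emerges. Check that the edges stayed at their marks, then report colony diameter C, clearing diameter H, and halo width, (H − C)/2. This schedule has had little testing, so confirm important differences by assaying culture supernatants.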